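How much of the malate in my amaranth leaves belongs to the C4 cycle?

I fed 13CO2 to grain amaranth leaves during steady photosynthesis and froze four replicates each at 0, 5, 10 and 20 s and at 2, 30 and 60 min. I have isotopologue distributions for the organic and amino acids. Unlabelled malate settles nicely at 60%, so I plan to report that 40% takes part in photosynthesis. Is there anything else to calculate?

Best answer: Report 40% as an upper bound. Half an hour probably gives malate outside the C4 cycle time to pick up label, and even a very flat plateau would count that malate too.

Your first 20 seconds offer a more selective estimate. Aspartate comes from the same oxaloacetate and is nearly all photosynthetic, so it shows how far labelling of the cycle has progressed. Confirm that its unlabelled percentage (m0) falls in one phase towards zero. Then plot malate m0 (%) against aspartate m0 (%), with one point per leaf, using only the 0–20 s samples. Fit y = a + bx and report **100 − a** as the active percentage, with its confidence interval. The intercept is the malate that would remain unlabelled once aspartate was fully labelled.

This assumes that active malate and aspartate label at similar rates, and it reads low if malate is slower. Experience with it comes from grasses, and results are mixed between labs, so compare both estimates in your amaranth. The plateau could be twice as high or more, or the gap could be small.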